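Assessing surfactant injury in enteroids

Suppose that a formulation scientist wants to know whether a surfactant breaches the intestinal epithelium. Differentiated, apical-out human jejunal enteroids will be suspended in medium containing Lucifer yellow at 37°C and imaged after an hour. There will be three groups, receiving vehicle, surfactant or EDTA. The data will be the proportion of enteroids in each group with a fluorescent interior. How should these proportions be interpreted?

Interior fluorescence can mislead when suspended, differentiated human jejunal enteroids are basal-out, because those accumulate the dye while intact. Findings vary among laboratories, so such cultures need checking by loading, washing and following the signal with and without EDTA.

The enteroids here are apical-out. They exclude Lucifer yellow for at least 90 minutes and admit it when their junctions open, so the conventional reading applies. Leave them in the dye, confirm that the vehicle group stays dark and the EDTA group fills, and report increased filling with surfactant as leakage.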